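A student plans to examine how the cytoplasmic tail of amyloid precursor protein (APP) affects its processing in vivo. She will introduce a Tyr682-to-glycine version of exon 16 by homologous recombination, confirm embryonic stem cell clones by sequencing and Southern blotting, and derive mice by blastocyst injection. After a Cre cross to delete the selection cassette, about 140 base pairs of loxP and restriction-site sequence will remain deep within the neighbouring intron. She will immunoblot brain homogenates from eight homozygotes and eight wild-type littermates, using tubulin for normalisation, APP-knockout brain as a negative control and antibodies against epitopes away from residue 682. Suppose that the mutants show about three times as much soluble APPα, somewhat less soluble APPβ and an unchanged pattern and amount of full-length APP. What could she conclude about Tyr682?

She could conclude that Tyr682 is needed for the normal balance of APP processing in mouse brain, and that replacing it with glycine shifts processing towards the non-amyloidogenic, α-secretase pathway.

Soluble APPα and soluble APPβ are the products of competing cleavages. A threefold rise in one with a fall in the other, while the precursor stays constant, indicates a change in how APP is handled. The residue lies in the cytoplasmic tail, so it is absent from both soluble fragments and cannot directly alter their detection or stability. The antibodies avoid the mutated site, knockout brain establishes their specificity, and eight animals per group with littermate controls is ample for an effect of this size.

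The mutants also differ from wild type by the 140 base pairs left in the intron, so it is reasonable to ask whether that remnant is responsible. To matter, it would have to disturb expression or splicing. It lies far from the splice sites, the selection cassette has been removed, and full-length APP is unchanged in both amount and band pattern. It is therefore not a credible explanation for a selective shift between cleavage products.

The finding fits the position of Tyr682 in the YENPTY motif, which binds adaptor proteins and directs endocytosis. Reduced internalisation would leave more APP exposed to α-secretase at the cell surface and deliver less to β-secretase in endosomes, which is a plausible mechanism to test next.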